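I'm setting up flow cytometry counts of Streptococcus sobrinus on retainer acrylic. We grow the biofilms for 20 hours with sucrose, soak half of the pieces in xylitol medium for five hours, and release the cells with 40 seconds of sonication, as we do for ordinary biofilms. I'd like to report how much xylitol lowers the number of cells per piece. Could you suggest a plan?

Before booking the cytometer, check that the xylitol-soaked biofilms actually come apart. In the related S. mutans, a few hours of xylitol can make a biofilm withstand sonication, probably because a stress-induced lectin anchors cells to matrix glucans. That is only a possibility in your species. However, a clump is either recorded as one event or gated out, so it would look like cell loss.

1. Give spare soaked and unsoaked pieces 4, 8, 12 or 16 ten-second pulses, with cooling pauses.
2. View three or more brightfield fields from each suspension before any filtering. Divide the area of objects bigger than two cells by the area of all cells, bearing in mind that this underrates thick clumps.
3. Adopt the fewest pulses that disperse whichever group holds together longest, and process all pieces that way.
4. Verify that both groups now have similarly little clumping, and that unsoaked cells have lost neither viability nor staining signal.

If 40 seconds passes these checks in both groups, you can keep it.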